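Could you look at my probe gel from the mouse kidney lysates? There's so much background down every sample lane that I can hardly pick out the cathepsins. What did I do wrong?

I can't see the gel here, but my best bet is too much probe. In order of likelihood:

1. Excess probe labels abundant proteins. Try 0.1, 0.3 and 1 µM for 30 minutes, loading 20 µg protein.
2. Free dye is lingering. Run the front off and wash the gel in 40% methanol, 10% acetic acid, then water.
3. The pH is too high, favouring nonspecific thiol labelling. Use pH 5.5 with fresh DTT.
4. Kidney material is fluorescing or streaking. Spin harder and load less.

To distinguish these, run probe without lysate, lysate without probe, and lysate pretreated with 50 µM E-64. The first reveals free dye, the second autofluorescence, and the third nonspecific labelling. If background persists, acetone precipitate after labelling, or label a lysosome-enriched fraction. If you use DCG-04, its ethyl ester may also label nonspecifically. Hydrolyse some to the free acid just before use (10 mM NaOH, 10% DMSO, one hour) and compare it with untreated probe.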